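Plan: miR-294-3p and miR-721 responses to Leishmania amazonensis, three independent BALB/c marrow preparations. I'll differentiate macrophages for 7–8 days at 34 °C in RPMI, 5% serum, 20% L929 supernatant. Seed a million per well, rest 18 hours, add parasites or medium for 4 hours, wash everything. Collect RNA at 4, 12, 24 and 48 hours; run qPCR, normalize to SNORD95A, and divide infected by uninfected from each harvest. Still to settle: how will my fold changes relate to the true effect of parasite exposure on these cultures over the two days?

Relative qPCR takes two ratios. Normalizing each microRNA to SNORD95A corrects for the amount of macrophage RNA in the reaction, including any dilution by parasite RNA, with the usual assumption of a steady reference. Dividing infected by uninfected then removes changes that the two sets of wells share. With amplification near twofold per cycle, a one-cycle shift in the normalized CT represents about a twofold response.

The cultures will not stand still for two days. Recovery from plating, washing and continued maturation at 34 °C could all move baseline microRNA levels. That would distort the result if every infected sample were compared with a single time-zero control. Here, however, each has a control from the same marrow, held at the same temperature, washed alike and harvested at the same hour. If time in culture doubles a microRNA by 48 hours and exposure triples it on top of that, the calculation gives six divided by two, recovering the threefold effect.

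The fold changes should therefore track the true effect of parasite exposure at each harvest, in direction and approximate size, with ordinary qPCR and preparation-to-preparation scatter. They describe the average across each exposed culture, which is the quantity I want. I'll calculate ΔΔCT within each preparation and time point, summarize the three preparations on that scale, and convert to fold changes for plotting.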